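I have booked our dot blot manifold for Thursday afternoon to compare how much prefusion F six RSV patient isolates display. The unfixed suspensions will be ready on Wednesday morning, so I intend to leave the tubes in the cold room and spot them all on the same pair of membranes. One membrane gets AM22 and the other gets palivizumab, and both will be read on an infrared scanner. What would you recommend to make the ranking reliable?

Move your booking to Wednesday, hold the tubes at about 20 °C, and spot them as soon as possible. A cold room seems protective, but many RSV isolates deteriorate faster there than at 20 °C. By Thursday, a sensitive one could have lost much of its AM22 binding while its palivizumab spots remained just as bright. Your ranking would then partly reflect cold tolerance. Leaving the tubes out until Thursday is also risky, because prefusion F decays at 20 °C as well.

Spot each isolate at least in triplicate per membrane. Subtract background, call the AM22 signal P and the palivizumab signal T, and compare P/(P + T). Treat this as a relative index, since it does not count molecules.

If future runs require a wait, first test every isolate at 4 °C and 20 °C. Blot at the start, at 12 and 24 hours, and after the full planned delay, dividing each index by its starting value. Accept only a hold that stays near one with adequate total signal. Conformational evidence is sparse, and one isolate cannot vouch for another.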